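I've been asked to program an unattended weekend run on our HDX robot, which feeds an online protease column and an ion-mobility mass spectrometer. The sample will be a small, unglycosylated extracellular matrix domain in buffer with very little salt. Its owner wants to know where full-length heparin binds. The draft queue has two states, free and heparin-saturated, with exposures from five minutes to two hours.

I should start at five domains per heparin chain and add a 30-second exposure. The robot will be handling the same mixture I would pipette by hand, and in this kind of mixture even molar parity can suppress uptake throughout the protein and wreck peptide coverage. Ion mobility cannot recover a footprint that the sample never had. I expect 5:1 to preserve more peptides and confine protection better than 2:1, with the difference from free protein visible early.

For each vial, heparin in mg/mL equals domain concentration in µM times chain mass in kDa, divided by 1000 times the domain:chain ratio.

Since labs don't all get the same result, a short pilot comes first. It needs replicate 30-second injections of free domain, 5:1, 2:1 and 1:1, plus free domain quenched with a matching heparin dose to reveal trouble after labeling. Should nothing be protected, I'll confirm binding by size exclusion in the same buffer before increasing heparin.

I'll queue the weekend at 5:1, reverting to conventional dosing if the equimolar vial gives good coverage and localized protection.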